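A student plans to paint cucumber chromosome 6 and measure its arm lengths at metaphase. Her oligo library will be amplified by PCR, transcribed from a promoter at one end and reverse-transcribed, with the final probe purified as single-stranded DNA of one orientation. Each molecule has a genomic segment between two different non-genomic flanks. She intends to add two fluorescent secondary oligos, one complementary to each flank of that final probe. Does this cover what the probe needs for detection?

The number of secondaries follows from counting the binding sequences that reach the chromosome.

1. A probe molecule pairs with the chromosome through its genomic segment. Its non-genomic flanks have no chromosomal partner and remain accessible. Call them A and B.
2. A secondary delivers dye by pairing with an accessible flank. A strand carrying A and B therefore recruits the reverse complement of A and the reverse complement of B.
3. When a PCR product is used directly as the probe, the opposite strand is present too. It binds the other chromosomal strand and displays the reverse complements of A and B, which recruit secondaries having the sequences A and B themselves.
4. The count is therefore: distinct binding sequences = different flanks per strand × strand orientations in the probe.
5. For a double-stranded PCR probe, this gives 2 × 2 = 4. That is the case in which one secondary per flank sacrifices signal. On cucumber mitotic chromosomes, four secondaries paint with such probes more brightly than two, even though complementary secondaries anneal to some extent in solution.
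6. The student's library passes through PCR, but the count concerns what goes on the slide. Transcription from one end, reverse transcription and purification leave one orientation. Her count is 2 × 1 = 2.
7. Her two secondaries are complementary to exactly those two sequences. An added pair would have the same sequences as her probe's flanks and could not pair with them. However much label that pair carried, and however well it bound its own complement, it would have no site on her probe. Its only partners would be her working secondaries.

Her plan already serves every binding sequence. She should hybridize the single-stranded probe with the two complementary secondaries, wash and counterstain as usual, and measure the arms of the painted chromosome 6 pair.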